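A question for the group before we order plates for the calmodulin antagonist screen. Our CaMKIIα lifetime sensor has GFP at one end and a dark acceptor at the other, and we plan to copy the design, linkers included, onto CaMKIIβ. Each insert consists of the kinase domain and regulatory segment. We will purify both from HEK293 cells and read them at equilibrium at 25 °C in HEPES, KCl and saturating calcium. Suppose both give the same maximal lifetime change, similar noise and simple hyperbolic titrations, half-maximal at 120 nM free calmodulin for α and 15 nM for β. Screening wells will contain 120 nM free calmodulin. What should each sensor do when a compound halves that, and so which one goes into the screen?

The wells will hold 120 nM free calmodulin, which is the midpoint for α and eight times the midpoint for β. With hyperbolic binding, the occupied fraction is the free concentration divided by the sum of that concentration and the half-maximal value.

For α, halving calmodulin to 60 nM takes occupancy from 50 percent to 33 percent, a shift of about 17 percent of the full range. For β, it goes from 89 percent to 80 percent, a shift of about 9 percent. Both should move toward the closed, shorter-lifetime state, but β stays close to saturation. Its tighter binding would only pay off at much lower calmodulin.

Could copying a design built for α spoil that comparison? The linkers might position the fluorophores differently on β, but equal maximal changes and similar noise already account for that. Cooperativity between subunits would matter in a holoenzyme, but these inserts lack the hub and both titrations are hyperbolic.

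I also wonder about calmodulin trapping after autophosphorylation, which could make a sensor slow to report a decrease in cells. Here the proteins are purified, the buffer has no ATP and the reading is at equilibrium, so I can set that aside. Saturating calcium likewise removes any worry about small calcium differences between wells. Fluorescent compounds could distort lifetimes, but they would affect both sensors and give me no reason to prefer β.

That leaves the sensor itself acting as a calmodulin reservoir. If it were abundant, it would release calmodulin as an antagonist took it up, weakening apparent potency, although the response to a true halving would be unchanged.

I would put α into the screen, expecting nearly twice the response at the same noise. I would keep its concentration well below 120 nM and run one pilot plate comparing 120 with 60 nM calmodulin to confirm a usable window. Given these titrations, I am very confident in the choice.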